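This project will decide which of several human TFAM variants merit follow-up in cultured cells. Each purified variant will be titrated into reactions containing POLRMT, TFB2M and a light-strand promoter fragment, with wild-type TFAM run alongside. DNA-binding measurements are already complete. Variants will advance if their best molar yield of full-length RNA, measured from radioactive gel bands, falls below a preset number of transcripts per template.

Because inefficient priming could push a healthy variant below this cutoff, every reaction will use the 5′-phosphate-labeled RNA trinucleotide identical to transcript positions +1 to +3. Being a homopolymer does not stop it from priming well. The two obvious alternatives are excluded: a dinucleotide slips or stalls after adding the +4 base too early, and a trimer moved to end at +4 works poorly despite its apparent anchor. Their penalty has not been quantified and cannot be corrected afterward. Classification will begin only once wild-type reactions show efficient extension to the correct length.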